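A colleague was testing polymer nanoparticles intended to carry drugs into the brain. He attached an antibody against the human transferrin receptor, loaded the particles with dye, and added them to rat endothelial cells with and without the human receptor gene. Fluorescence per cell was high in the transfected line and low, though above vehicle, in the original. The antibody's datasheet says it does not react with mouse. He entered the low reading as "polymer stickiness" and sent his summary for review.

That entry may blame the polymer for uptake caused by the antibody. Rat cells have their own transferrin receptor, and a negative result in mouse does not cover other rodents. Cetuximab, for instance, ignores mouse EGFR yet can block a faint EGFR-targeted signal in hamster cells, probably by occupying hamster EGFR. That interpretation lacks genetic confirmation, and every antibody and host needs its own test.

He should repeat the assay in both lines with vehicle, particles, and particles plus free targeting antibody. The free antibody should be added an hour before, left in, and raised until inhibition stops growing. Once vehicle is subtracted, each line's blocked reading is its background, and unblocked minus blocked is its receptor-dependent uptake. An isotype competitor should have no effect, and irrelevant-antibody particles should roughly match the blocked wells.

A repeatable drop in the original cells would implicate the rat receptor, which staining could support and knockdown could confirm. If there is no drop and both lines have similar blocked readings, his control was sound. Meanwhile, the entry should read "uptake independent of the human receptor."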